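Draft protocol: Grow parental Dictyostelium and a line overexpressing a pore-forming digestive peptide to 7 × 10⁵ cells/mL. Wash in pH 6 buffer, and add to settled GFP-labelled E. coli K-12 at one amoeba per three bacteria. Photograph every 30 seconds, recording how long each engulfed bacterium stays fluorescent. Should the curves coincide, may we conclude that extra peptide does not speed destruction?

Comments: That depends on whether the parent can measurably be beaten. A tie says little when the task is so easy that both contestants finish almost at once, because unequal abilities then produce nearly equal times.

With Klebsiella as prey, amoebae at this density finish within 3–5 minutes. E. coli may disappear just as promptly, and you would then risk rejecting a peptide that works. For Klebsiella, the remedy is to slow the control by growing cells to 2–5 × 10⁶/mL, giving a half-life of about 17 minutes with apparently normal ingestion. Whether this holds for your prey needs checking.

1. Time the parent alone. If it already takes 15 minutes or more, keep the draft.
2. If it is fast, test harvests at 2, 3.5 and 5 × 10⁶/mL.
3. Select the lowest density giving a 15–20 minute median with normal movement and feeding. If none slows it, treat a tie as inconclusive.
4. Compare both lines at the selected density, verifying similar uptake and a slow control in every run.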